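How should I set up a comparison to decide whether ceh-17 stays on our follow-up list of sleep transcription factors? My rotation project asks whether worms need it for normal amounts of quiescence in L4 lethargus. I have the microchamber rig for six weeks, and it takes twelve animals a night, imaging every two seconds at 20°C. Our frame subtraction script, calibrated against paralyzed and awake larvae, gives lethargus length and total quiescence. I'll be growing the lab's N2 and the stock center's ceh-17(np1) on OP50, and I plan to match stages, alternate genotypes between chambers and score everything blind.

Lethargus lasts a few hours, so imaging every two seconds samples it well, and your calibration addresses whether the script can distinguish stillness from movement. Stage matching, alternating chambers and blind scoring cover the main handling biases. Since ceh-17 helps specify the ALA neuron, which is chiefly associated with stress-induced sleep, any effect on lethargus could be small. That makes modest differences from other sources important.

The likeliest such source is the strains' history. The stock center's mutant and your lab's N2 have been maintained separately, and any earlier outcrossing probably used a different N2. Background variants can shift both movement and quiescence. You could get a clean, blinded difference on every night and credit it to ceh-17 when it belongs to another locus, or miss a real effect that the background offsets. Recording more animals from the same two stocks would only make that mistake more precise.

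Extensive backcrossing would consume most of your six weeks, but one cross is affordable. Mate np1 to your N2 now, let the heterozygotes self, and genotype the descendants to establish about four independent homozygous mutant lines and four homozygous wild-type sibling lines. Unlinked variants will then be distributed across both groups. This should take about two weeks, during which you can learn the rig. Sixteen recording nights with six animals per genotype would give up to 24 animals per line. Use total quiescence as the primary outcome and lethargus length as secondary, accounting for night and treating lines as the replicates.

Base the decision on that sibling comparison. Keep ceh-17 if the mutant lines consistently differ from the wild-type lines, recognizing that a closely linked variant remains possible. Drop it from the lethargus follow-up if the confidence interval excludes an effect large enough to pursue, and leave it unresolved if the lines vary too much to tell.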